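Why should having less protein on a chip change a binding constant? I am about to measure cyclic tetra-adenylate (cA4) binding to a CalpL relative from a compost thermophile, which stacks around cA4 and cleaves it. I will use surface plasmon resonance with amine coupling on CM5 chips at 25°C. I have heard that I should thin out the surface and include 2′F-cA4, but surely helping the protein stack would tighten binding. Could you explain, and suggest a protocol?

The fitted constant changes because the ligand is being destroyed. With Sulfurihydrogenibium CalpL, dense random coupling lets neighbours assemble into an active nuclease, which cuts bound cA4. A 1:1 model assumes an unchanged ligand, so it treats the escaping products as dissociation, and binding looks about 50-fold weaker. In 2′F-cA4, fluorine replaces the 2′-hydroxyl needed for cleavage, and its KD is the same at every density.

Whether crowding also affects binding of intact ligand is unsettled, but dilution separates the neighbours and works either way. Your relative is untested, though its need to assemble and cleave makes a density series the right default.

1. Incubate 2′F-cA4 with your enzyme and confirm by HPLC that it survives.
2. Activate separate surfaces with NHS/EDC. Couple protein at 1000, 500, 250, 125, 62.5 and 31.25 nM in pH 5 acetate, recording each immobilisation level. The sparse surfaces matter most, despite their smaller signals.
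3. Block with 1 M ethanolamine, pH 8, for 7 min.
4. Run single-cycle kinetics with each ligand at eight concentrations rising threefold to 189 nM. Use 120 s association and 600 s dissociation at 30 μl/min.
5. Subtract both the reference surface and buffer blanks, fit 1:1 and plot KD against immobilisation level.
6. Compare the two trends. A shift in both ligands calls for a look at mass transport or avidity. Two flat, matching lines mean you can accept the KD. Two flat, separated lines call for tests of density-independent cleavage or altered analogue binding.

If your protein behaves like CalpL, expect only the cA4 KD to fall as the surfaces get sparser, until it meets the analogue's. Keep diluting until it stops falling, and report that plateau alongside the 2′F-cA4 KD.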